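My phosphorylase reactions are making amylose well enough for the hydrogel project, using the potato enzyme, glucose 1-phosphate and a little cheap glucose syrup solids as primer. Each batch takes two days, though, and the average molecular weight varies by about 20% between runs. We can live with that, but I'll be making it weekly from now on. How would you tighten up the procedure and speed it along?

I'd replace the syrup solids with maltoheptaose or maltopentaose. The potato enzyme needs at least DP4 to prime efficiently, so syrup supplies an uncertain number of useful chains, affecting both speed and size.

Try 200 mM glucose 1-phosphate and 0.2 mM primer in citrate at pH 6.2 and 40 °C. At 60% conversion, that gives about DP600 (100 kDa), and halving the primer roughly doubles it. If cost matters, use frozen aliquots of one maltodextrin lot and calibrate once.

For overnight runs, use three to four times the enzyme, dosed by measured activity and checked for amylase. Extra primer also speeds things up, but shortens the product. Follow phosphate release and heat-stop at the same conversion every time, then check that the first batch gels as usual.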